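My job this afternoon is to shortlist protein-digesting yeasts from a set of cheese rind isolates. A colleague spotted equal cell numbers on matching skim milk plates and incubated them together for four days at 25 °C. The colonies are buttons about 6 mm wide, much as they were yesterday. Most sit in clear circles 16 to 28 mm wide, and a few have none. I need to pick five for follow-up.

Could growth be hiding any clearing? That happens with fast molds that overrun their halos, and it is the reason for chilling such plates for a week while the enzyme works outward. These yeasts have barely moved, and their halos lie far outside them, so I can measure now without refrigeration.

I will record colony diameter C and clearing diameter H, calculate (H − C)/2, and take the five widest forward to supernatant assays. I will log the ringless isolates as showing no clearing on this medium, since they could still make some protease.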